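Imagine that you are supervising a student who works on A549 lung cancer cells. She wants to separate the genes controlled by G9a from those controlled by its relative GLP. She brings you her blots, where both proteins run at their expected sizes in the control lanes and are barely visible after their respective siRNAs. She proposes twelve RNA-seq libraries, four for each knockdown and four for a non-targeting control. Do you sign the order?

Ask yourselves what would make one of those arms worthless. It would be worthless if the cells had none of the enzyme to begin with. That can happen even with a chromatin regulator you think of as universal. In the liver cancer line HepG2, NSD1 message sits at around a hundredth of TBP or lower, and TBP is itself only modestly expressed. You can find published NSD1 phenotypes in that line, and the discrepancy is unresolved. Transfect an siRNA against it and you may well get a gene list, but it will probably consist of off-target effects and noise. So we want evidence from our own cells before we hand out libraries.

Now look at what she put on your desk. The control lanes show both proteins in her stock, and the knockdown lanes show that she can remove them. She has something to deplete in each arm, and there is no reason to move any libraries. Sign the order, and have her compare each knockdown with the control just as she proposed.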